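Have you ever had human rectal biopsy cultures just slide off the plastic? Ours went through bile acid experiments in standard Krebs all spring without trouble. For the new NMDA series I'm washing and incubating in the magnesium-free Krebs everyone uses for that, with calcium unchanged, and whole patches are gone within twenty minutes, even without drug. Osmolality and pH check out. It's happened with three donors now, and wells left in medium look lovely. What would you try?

The missing magnesium is the likeliest cause. Primary gut cultures can lift rapidly without it, probably because integrins need it to grip the matrix and calcium is a poor substitute.

I'd do all washes and preincubation in standard Krebs, and lower magnesium for the stimulation only once you know what your cultures tolerate, since there is no established safe level. Keep that step to 10 or 15 minutes if your readout allows. Include 10 µM glycine with the NMDA and use the same buffer for controls. Even 0.1 mM magnesium partly blocks the receptor at resting potential, particularly with GluN2A or GluN2B, so a negative result would be inconclusive.

First, test spare wells from one donor in your new buffer with 0, 0.1, 0.3, 0.6 and 1.2 mM magnesium added back, alongside the spring Krebs. Photograph the same fields every ten minutes through the full assay. Rescue by magnesium confirms the cause. Choose the lowest concentration that matches 1.2 mM for attachment, LDH leakage, basal secretion and the forskolin/IBMX response. If only the old Krebs holds them, remake the new one and check for a chelator or precipitated calcium.

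If they need full magnesium, keep it and try partly relieving the block by raising potassium to about 20 mM, comparing against potassium alone and NMDA plus D-AP5. Alternatively, calcium imaging needs only a minute or two in low magnesium, though check attachment there too. For secretion assays, spin supernatants before freezing and distrust increases in wells that lost cells, because floating cells and a depleted lysate can both masquerade as release.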